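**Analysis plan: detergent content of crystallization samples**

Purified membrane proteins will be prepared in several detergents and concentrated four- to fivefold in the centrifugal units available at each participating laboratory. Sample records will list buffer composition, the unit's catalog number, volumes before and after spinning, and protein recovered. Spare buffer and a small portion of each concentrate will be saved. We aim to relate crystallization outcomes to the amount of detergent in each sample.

**Calibration.** Samples will be grouped by device, membrane material, cutoff, detergent and starting concentration, and each group will receive its own retention factor. We will not infer retention from micelle mass and cutoff. Dilute DDM, for example, can cross 50 kDa polyethersulfone essentially freely while accumulating over 50 kDa cellulose, so one shared assumption could misstate free detergent severalfold.

Existing factors rest on few products and replicates. We will therefore spin matching protein-free buffers in replicate units, assay feed, retentate and filtrate, and confirm that the amounts balance. With n as the fold concentration, we will compute:

cf = (final − initial) / [(n − 1) × initial].

**Sample estimates.** Free detergent concentration will be taken as initial × [1 + cf × (n − 1)]. Total detergent will be that value times retentate volume, plus bound detergent. Where binding is unknown, we will carry a range of up to two grams per gram of protein.

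**Verification.** Concentrates rich in protein or lipid, or from fouled units, will be assayed directly, and those measurements will replace the estimates.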